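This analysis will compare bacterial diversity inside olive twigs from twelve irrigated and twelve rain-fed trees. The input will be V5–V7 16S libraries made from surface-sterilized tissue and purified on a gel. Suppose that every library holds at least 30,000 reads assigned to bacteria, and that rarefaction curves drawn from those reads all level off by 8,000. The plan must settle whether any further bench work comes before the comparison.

Plant chloroplast and mitochondrial genes amplify alongside bacterial 16S, which becomes a problem when they leave too few bacterial reads. That would call for host-matched, C3-capped blocking oligos in the first PCR, checked against unblocked libraries because their benefit varies among laboratories.

Here, every bacterial curve flattens well below the available depth. Any host reads have used up some capacity without leaving the communities undersampled, so rebuilding the libraries is unnecessary. We will discard organelle reads, subsample to 30,000 bacterial reads per library and compare the watering regimes as usual.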